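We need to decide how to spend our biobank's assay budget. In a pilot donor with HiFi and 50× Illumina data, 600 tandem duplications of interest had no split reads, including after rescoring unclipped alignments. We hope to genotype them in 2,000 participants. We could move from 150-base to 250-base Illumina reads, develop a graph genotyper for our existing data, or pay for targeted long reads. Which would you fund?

Most people would try the longer Illumina reads, reasoning that the junctions look like the reference at 150 bases. But expect around three quarters to be distinguishable already, with very few correctly sequenced reads across them. Extra length may not fix that, and software cannot supply absent reads.

Sort the pilot loci before spending. For those at least 4 kb apart, assemble the duplication allele with 2 kb flanks, accepting only a single right-sized event with at least three closely agreeing spanning reads and no residual variants. Compute expected support: breakpoint-crossing 150-base windows that align better after adding only the duplication to the reference, divided by all such windows. Next, map existing reads to each allele and count exact junction matches, using supported duplications for comparison.

Where expected support is below 0.3, recalculate at 250 bases to see whether length helps. Where it is at least 0.5 and exact reads are plentiful, try better genotyping software. Where it is that high but exact reads number under five, favor targeted long reads. Fund according to those shares, and pilot the chosen assay, because these counts don't reveal why sequencing failed.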